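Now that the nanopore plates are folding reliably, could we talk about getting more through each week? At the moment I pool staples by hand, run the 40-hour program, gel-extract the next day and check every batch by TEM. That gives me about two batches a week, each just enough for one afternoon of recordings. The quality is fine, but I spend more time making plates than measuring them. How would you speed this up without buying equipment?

I'd make one much larger batch and aliquot it, since ten times the material takes little more work and recordings usually need only nanomolar concentrations.

1. Pool the staples once, enough for dozens of folds, and freeze aliquots. Keep modified or variable staples in separate pools.
2. Fold 10 to 20 tubes of 50 to 100 µL together at your current concentrations.
3. Replace gel extraction with PEG precipitation. Mix 1:1 with 15% PEG 8000 and 500 mM NaCl in folding buffer, spin at 16,000 g for 25 minutes at room temperature, resuspend and repeat. Residual PEG can affect recordings, so compare once against gel-extracted plates. If it interferes, use 100 kDa spin filters. Neither method removes dimers, so keep gel extraction, with wide wells, if those matter.
4. Check each batch on a gel beside a trusted reference, saving TEM for new stocks, protocol changes or odd traces.
5. Store single-session aliquots in low-binding tubes. They generally last weeks at 4 °C, and you can test a frozen one for longer storage.

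Then try a shorter anneal. Many designs fold in one to four hours within a narrow window, sometimes above 60 °C, and further warm time may just add multimers. If you can borrow a temperature-controlled fluorometer, follow scattering at 350 nm while cooling from 67 °C at 30 minutes per degree, and note where it jumps. Otherwise, screen two to four hour holds between 45 and 65 °C. Denature, anneal only in that window, cool quickly to 4 °C, and compare with your current plates by gel and TEM.

Start with pooling and scaling up, though, since neither changes your proven product.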